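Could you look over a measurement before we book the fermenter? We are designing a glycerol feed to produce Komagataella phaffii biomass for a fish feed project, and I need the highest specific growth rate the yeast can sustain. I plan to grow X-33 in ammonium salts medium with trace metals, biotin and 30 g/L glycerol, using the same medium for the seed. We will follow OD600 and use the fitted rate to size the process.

Run as written, this could give too low a maximum, which you would wrongly attribute to glycerol. X-33 is sold as wild type, but its His4 carries a C557G substitution, and it grows slowly when it must make its own histidine.

Add filter-sterilized L-histidine to both seed and batch, scaled to biomass. Assuming roughly 0.5 g of dry cells per gram of glycerol, you will reach 15 g/L. At 10–15 mg per gram of cells, you need 150–225 mg/L, so the customary 40 mg/L would run out.

Those are general estimates, and the penalty on glycerol is uncertain. First run replicate flasks at 0, 225 and 450 mg/L. Read them hourly and take µ from the exponential slope of ln(OD) against time. Accept a dose once doubling it brings no gain, and use that rate only for a process that also receives histidine.

If you want a figure for the wild-type species, measure Y-11430 (CBS7435). X-33 retains over 70 other mutations from GS115, whatever you feed it.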